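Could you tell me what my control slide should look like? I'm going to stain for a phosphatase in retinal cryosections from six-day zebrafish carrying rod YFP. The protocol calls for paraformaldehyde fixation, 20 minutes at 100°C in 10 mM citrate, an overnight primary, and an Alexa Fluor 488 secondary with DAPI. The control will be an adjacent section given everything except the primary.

That slide will be blank in green only if your processing removes a signal the tissue started with. Treatments that disrupt nearly everything often spare the small feature we detect. For instance, a detergent gel ought to strip labelled DNA from lightly fixed p53 protein, yet some DNA travels with it, for reasons unknown.

Your equivalent of the detergent is hot citrate, and the label that may linger is YFP. It would show up with your 488 dye, resembling sticky secondary on the control and phosphatase on the test slide.

So be prepared for green rods on both. Although boiling can extinguish GFP, rod YFP and DsRed can come through it, and through lithium borohydride too. This is unexplained and not every lab sees it. Check by imaging unstained sections before and after retrieval at your planned exposure, with a treated non-transgenic sibling as the baseline. Unless quenching is complete, move the phosphatase to far-red, because the reporter could supply every bit of the green in rods.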